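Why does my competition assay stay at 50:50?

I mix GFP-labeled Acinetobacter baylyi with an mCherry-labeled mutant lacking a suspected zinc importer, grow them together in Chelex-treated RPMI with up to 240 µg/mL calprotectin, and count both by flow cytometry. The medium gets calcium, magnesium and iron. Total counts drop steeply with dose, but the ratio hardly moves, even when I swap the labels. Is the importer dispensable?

You can't tell yet. Calprotectin takes manganese too, and two competitors starved of manganese can stay level however well either imports zinc.

Rerun your main competitions at every dose with 25 µM MnCl₂ and no extra zinc. Your protein binds at most 10 µM manganese (240 divided by 24), so the cells will now be competing for zinc. A real uptake mutant should lose ground relative to calprotectin-free tubes.

Experience with this varies from lab to lab, so verify that manganese improves wildtype counts and that adding zinc cancels any ratio shift.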